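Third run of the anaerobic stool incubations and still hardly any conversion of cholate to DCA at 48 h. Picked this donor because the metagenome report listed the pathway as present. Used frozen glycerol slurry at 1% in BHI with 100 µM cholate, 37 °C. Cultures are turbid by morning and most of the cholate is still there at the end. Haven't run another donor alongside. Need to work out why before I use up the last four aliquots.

My best bet is that the culture conditions are working against you. DCA producers are usually rare and slow, and at 1% in BHI, fast growers take over and can acidify the medium enough to suppress 7α-dehydroxylation. Check the pH of a spent culture, since anything below about 6.5 supports this.

Next likeliest is that the producers died during freezing or oxygen exposure. The pathway call could also be wrong, though most healthy donors are carriers. Check that it includes baiE, ideally with baiG or baiI, since hits to the other bai genes can come from related enzymes in nonproducers.

Before thawing anything, test your medium with Clostridium scindens ATCC 35704 or fresh stool from another donor. If C. scindens fails, fix the medium or anaerobiosis first.

Then thaw one aliquot anaerobically and inoculate at 5% into your usual BHI and into BHI with 50 to 100 mM MOPS at pH 7.2, both reduced overnight with 0.05% cysteine. Include a buffered slurry culture spiked with C. scindens. Keep cholate at 100 µM and sample at 0, 48, 96 and 168 h, since the slurry brings its own DCA and conversion can lag.

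If buffering helps, pH was the problem, while late conversion in both suggests low starting numbers. If only the spiked culture converts, your slurry probably lacks viable producers, and I'd get a fresh donation or switch to a donor with high fecal DCA.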